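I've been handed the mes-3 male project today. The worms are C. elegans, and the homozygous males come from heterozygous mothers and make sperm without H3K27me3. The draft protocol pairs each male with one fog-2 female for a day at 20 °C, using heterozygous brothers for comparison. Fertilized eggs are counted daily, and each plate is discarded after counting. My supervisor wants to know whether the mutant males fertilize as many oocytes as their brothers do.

My first thought is whether these are suitable females. When the outcome is sterility in the grown offspring, unmarked sperm reportedly have their effect only with mes-3/+; fem-2(ts) mothers. For that question I would feminize at 24 °C, rear at 15 °C, and distrust a negative result from fog-2.

But I am counting fertilized eggs and then discarding them. The fertility being measured is the father's, and the offspring's later germline development cannot alter that count. Ordinary fog-2 females suit the job because they make no competing sperm, so I'll follow the draft.

I'll isolate females as L4 larvae, match the males for age, and give every pair the same mating time. After removing each male, I'll transfer the female daily until she stops laying, counting shelled eggs on coded plates and excluding unfertilized oocytes. I'll run both genotypes together on at least three occasions.

Treating each male as one observation, I'll compare the fraction that sire anything and the eggs per successful male, allowing for the day of the experiment. Similar values with narrow intervals will mean that fertilization is comparable under these conditions.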